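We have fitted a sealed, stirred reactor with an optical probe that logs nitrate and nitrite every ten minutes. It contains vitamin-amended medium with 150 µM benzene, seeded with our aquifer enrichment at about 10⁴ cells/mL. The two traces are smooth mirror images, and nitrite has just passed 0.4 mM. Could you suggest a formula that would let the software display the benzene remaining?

What stands out is the tiny mixed inoculum in medium containing vitamins. Non-degraders can grow first under those conditions, turning nitrate into nitrite one-for-one, so probably almost all your benzene remains. Vitamins are the suspected donors, although that rests on timing.

Leave the display labelled as nitrate reduction. Dividing nitrite by 10–15 would overstate removal now, and even with background subtraction it could understate later removal severalfold.

First, start regular benzene measurements by gas chromatography. Set up replicate side bottles too, including uninoculated, benzene-free and vitamin-free controls.

Next, have the software plot nitrite formed against nitrate consumed and flag when the slope falls below one. Sample more often then, because slowing nitrite accumulation may mark the start of degradation. No fixed nitrite concentration identifies that point.

Finally, assuming denitrification, compute electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Compare the excess over benzene-free controls with 30 per benzene lost, allowing for biomass. Update the benzene display from the chromatography.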